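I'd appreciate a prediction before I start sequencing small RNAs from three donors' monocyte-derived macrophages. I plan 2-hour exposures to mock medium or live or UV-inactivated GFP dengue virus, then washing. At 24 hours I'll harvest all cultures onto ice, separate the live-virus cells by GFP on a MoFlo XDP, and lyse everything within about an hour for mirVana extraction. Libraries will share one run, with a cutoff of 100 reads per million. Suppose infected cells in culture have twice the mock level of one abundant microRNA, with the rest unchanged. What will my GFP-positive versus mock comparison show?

The GFP-positive cells pass through a sorter while the mock cells apparently do not, so any effect of sorting is folded into the comparison. Pressure and shear can trigger stress signalling in macrophages. To create or cancel a twofold difference, however, that response would have to double or halve an abundant mature microRNA within about an hour, spent mostly on ice. These molecules are protected by Argonaute and generally have half-lives of many hours to days, while cold slows both their production and their decay. A sorting effect of that size is therefore unlikely. Rare, rapidly turned-over species are more susceptible, but the 100 reads per million cutoff removes many of them.

A second consideration is that sequencing measures shares of a library. If the microRNA initially makes up 5% of microRNA reads, doubling it gives an apparent 1.9-fold rise, with the others falling to about 0.95 of mock. Even at a starting share of 20%, the figures are about 1.7 and 0.83. Viral fragments could dilute all of these if total reads were the denominator, but normalising host microRNA counts by a median-ratio or trimmed-mean method handles both effects.

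The GFP-positive versus mock comparison should therefore show that one microRNA at about twice the mock level within each donor, with the others essentially unchanged. Sorting helps to preserve the full difference by removing uninfected cells that would otherwise dilute it.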